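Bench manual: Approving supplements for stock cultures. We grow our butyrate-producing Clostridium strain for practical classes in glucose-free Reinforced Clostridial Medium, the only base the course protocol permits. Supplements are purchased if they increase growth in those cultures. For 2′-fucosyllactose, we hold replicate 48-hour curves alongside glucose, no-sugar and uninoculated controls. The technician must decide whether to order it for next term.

1. Confirm the question. This broth can hide 2′-fucosyllactose use, so calling a strain a non-user would require another medium and residual sugar measurements. Here only growth in the permitted base matters, so the existing curves suffice.
2. Verify that glucose boosted growth and blanks stayed clear, to establish that the run worked.
3. Subtract the area under the no-sugar curve from the supplemented area, because the base itself supports growth.
4. Order the supplement if the gain clearly exceeds replicate variation. Otherwise, write "no growth benefit in this medium" and decline it.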